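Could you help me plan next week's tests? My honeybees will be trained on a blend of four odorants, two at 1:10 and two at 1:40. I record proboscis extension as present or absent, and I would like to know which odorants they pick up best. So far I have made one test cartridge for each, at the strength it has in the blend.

Make four more cartridges, one per odorant, all at 1:400. That is a tenth of your weakest training strength. Your present cartridges may be intense enough to trigger extension however slightly an odorant was learnt, making the four look alike. With faint stimuli, the better-learnt ones should keep working while the others drop off.

Present the dilute set first, unrewarded and in random order, and compare each with the blend. Establish in spare bees that all four are learnable and distinguishable at 1:400. This level is only lightly supported, so try a small batch and adjust it.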